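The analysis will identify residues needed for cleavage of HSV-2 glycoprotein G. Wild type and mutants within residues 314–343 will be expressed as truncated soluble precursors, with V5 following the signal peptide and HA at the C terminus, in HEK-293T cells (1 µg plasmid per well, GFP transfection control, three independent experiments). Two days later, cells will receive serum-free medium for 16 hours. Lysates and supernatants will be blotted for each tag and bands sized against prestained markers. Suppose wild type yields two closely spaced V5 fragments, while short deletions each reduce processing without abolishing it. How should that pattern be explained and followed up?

V5 marks the N-terminal product and HA the C-terminal product, so processing will be scored as fragment signal relative to precursor plus fragment, considering both lysate and medium. This separates reduced cleavage from poor expression or secretion.

Could these fragments be peculiar to a truncated protein expressed without virus? That would be likely if cleavage needed a viral protease or if the construct altered the site. However, gG-2 is processed in the host secretory pathway, which this precursor also enters, and the tags and truncation lie away from the region being tested. Fragments of about the size of natural secreted gG, whose production depends on residues 314–343, can reasonably be read as normal processing.

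Two close V5 bands could represent cuts at neighbouring positions or one peptide carrying different glycans, and prestained markers cannot distinguish these. We will treat the supernatants with PNGase F, adding sialidase and O-glycosidase if needed. Collapse to one band would indicate glycoforms, whereas a persistent doublet would favour two ends, which mass spectrometry can map. We will also combine the short deletions and delete the whole region, checking that the precursor is still secreted.

The working explanation is that residues 314–343 support cleavage redundantly, through alternative nearby sites or a tolerant recognition sequence, so no single deleted segment is essential. Two mapped ends and loss of processing in the combined deletion would establish alternative cleavage sites.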